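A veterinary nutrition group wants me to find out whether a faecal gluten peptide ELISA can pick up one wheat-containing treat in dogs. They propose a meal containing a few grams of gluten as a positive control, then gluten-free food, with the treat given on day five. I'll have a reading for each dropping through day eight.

Most people would wait for clean samples and credit the next positive to the treat. But in healthy humans given 2 g in capsules, peptides flicker on and off, occasionally returning at about a week, after several negative days, at small-dose levels. Dogs may run to a different clock, but I won't assume negatives prove clearance.

Borrowing the provisional human window of eight days, I'd have to label every apparent treat detection "indeterminate, possible carryover". That would answer nothing, so I'll ask for the treat first and the control meal last.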